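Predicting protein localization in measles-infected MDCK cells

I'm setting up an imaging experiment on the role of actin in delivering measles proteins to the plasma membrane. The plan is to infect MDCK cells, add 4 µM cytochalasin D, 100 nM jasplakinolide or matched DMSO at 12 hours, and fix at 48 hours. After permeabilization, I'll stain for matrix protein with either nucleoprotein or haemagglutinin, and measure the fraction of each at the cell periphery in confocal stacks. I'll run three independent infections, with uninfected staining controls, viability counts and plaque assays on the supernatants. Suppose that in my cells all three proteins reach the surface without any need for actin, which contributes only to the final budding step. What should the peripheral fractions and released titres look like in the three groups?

Let's draw two steps, delivery to the membrane and then budding, and put actin only at the second. Matrix protein, nucleoprotein and haemagglutinin should keep arriving under either drug, while fewer particles leave. Now imagine we wrongly concluded that delivery needs actin, with clean staining controls and good viability. What could we have missed?

One candidate is that 36 hours of treatment also wrecks the microtubules, stranding cargo inside living cells. But cytochalasin D caps actin filaments and jasplakinolide stabilizes them, and neither targets tubulin. Microtubules can rearrange as a cell changes shape, yet generally remain assembled. We would need a substantial loss of transport to strand these proteins, and that is unlikely in viable cells at these doses. A tubulin stain would document it, but we have no reason to build collapse into the prediction.

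The other candidate is how we define the periphery. Cytochalasin D will probably cause some rounding and junction loss, and either drug may alter syncytium size. That changes how much cytoplasm falls within a fixed rim, so the fractions could shift somewhat without any change in transport. Mimicking a real delivery block, though, would require membrane staining to give way to internal accumulation, which we can distinguish in confocal stacks. We should draw the boundary from a membrane marker and compare cells of similar size.

So we expect all three proteins to reach the periphery in all three groups, with fractions under both drugs similar to DMSO, or somewhat higher where unreleased material accumulates. Any increase may be small, because most measles material stays cell-associated anyway. Released titres should be highest with DMSO and lower with cytochalasin D, and also lower with jasplakinolide provided budding needs actin turnover. The two reductions need not be equal. Preserved delivery with reduced release is the pattern your supposition predicts.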